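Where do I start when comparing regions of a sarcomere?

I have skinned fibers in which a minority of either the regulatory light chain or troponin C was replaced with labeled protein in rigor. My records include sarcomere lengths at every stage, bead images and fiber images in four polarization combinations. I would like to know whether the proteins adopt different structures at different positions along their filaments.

Start by working out which sites lay outside overlap while the label was going in. Take half the sarcomere length during exchange and subtract the thin-filament length. This gives the distance from the M-line to the start of overlap, roughly 0.2 µm in a 2.6 µm sarcomere.

Expect exposed sites to take up more label. At that length, the light chain should be brightest in the P-zone and troponin C in the I-band. You might expect strained cross-bridges to exchange light chains fastest, but restricted access seems to dominate. If you assume even uptake, you could misread these differences as structure.

Next, fit total intensity with a density ρ for each zone, convolved (⊗) with the point spread function (PSF) from your beads. Start with 10% nonspecific binding. Get the orientation order parameter P2 from your polarization ratios, then fit zonal values using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ]. Those values answer your structural question.

Experience varies between labs, so check whether zonal densities really improve on a uniform fit.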